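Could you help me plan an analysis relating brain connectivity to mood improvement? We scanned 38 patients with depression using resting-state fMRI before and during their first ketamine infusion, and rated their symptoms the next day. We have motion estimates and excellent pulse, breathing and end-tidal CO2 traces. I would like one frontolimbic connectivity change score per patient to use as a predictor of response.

Most people would regress out motion and those traces, then compute the score. However, spatially structured artefacts survive even excellent recordings, and ketamine can add more. Connections that mostly strengthen after physiological or tissue regression can give way to mostly weakened ones after independent component analysis (ICA) denoising. Your predictor's sign is therefore at stake.

Run spatial ICA on each scan, label noise with FIX, and inspect labels from both states. Remove the noise time courses in one regression with 24 motion terms, cardiac and respiratory phase, heart rate, respiratory volume and CO2, high-passing everything at 0.01 Hz.

Keeping motion, build physiology-only, tissue-only and ICA-only versions too. Also add phase-randomised ICA and physiological regressors (|r| < 0.1 with their originals) to the tissue model. If these mimic ICA, suspect nonspecific loss from regressor count.

Compute atanh(r_drug) − atanh(r_baseline) and fit your symptom model under every version. Lead with the combined pipeline, remembering that ICA can discard neural signal, and call an association robust only if the versions agree.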